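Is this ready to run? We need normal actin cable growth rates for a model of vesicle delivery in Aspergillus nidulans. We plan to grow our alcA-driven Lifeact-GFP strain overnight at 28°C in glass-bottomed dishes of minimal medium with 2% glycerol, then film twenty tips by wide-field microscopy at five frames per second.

Best answer: Your label binds the very structure whose natural speed you want. Anything attached to working machinery can alter its pace, and when every cell carries it, nothing looks out of line. Immunologists meet this when they give macrophages a chemical tag for gripping partner cells: labelling alone makes them stickier and more mobile, probably because of the tag itself.

Your tag is Lifeact, which stabilises actin. Glycerol only derepresses alcA, but that already makes enough to slow elongation about sixfold, although colony size is normal. Your model would inherit that error.

Change the carbon source to 2% threonine plus 0.01% glucose, for both growth and imaging. This mixture of inducer and repressor gives less Lifeact than glycerol does and largely restores the dynamics. Measure the glucose carefully, since 0.1% leaves almost no signal and omitting it gives swollen tips. Some slowing may remain, but look for cables of 2–5 µm growing at roughly 0.4–0.6 µm/s before you fit anything.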